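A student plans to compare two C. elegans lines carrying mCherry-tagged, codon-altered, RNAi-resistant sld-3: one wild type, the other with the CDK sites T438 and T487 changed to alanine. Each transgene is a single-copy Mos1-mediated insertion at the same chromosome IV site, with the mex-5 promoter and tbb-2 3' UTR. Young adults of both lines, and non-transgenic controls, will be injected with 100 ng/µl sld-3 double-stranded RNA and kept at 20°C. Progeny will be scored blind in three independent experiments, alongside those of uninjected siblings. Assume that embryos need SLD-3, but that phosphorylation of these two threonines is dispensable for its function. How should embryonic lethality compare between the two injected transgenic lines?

I'll start with whether the knockdown will be strong enough to test rescue. For a roughly 1 kb RNA, 100 ng/µl is about 150 nM, so an injection of tens of picolitres delivers a few million molecules, which the worm then amplifies through secondary siRNAs. That should be ample. Existing protein takes longer to clear, probably about a day at 20°C, so the earliest embryos may escape. This affects both lines equally, and the injected non-transgenic controls will show when depletion is effective.

Could the transgenes supply different amounts of protein? They share copy number, insertion site, promoter and 3' UTR, and differ at just two codons, so I expect similar expression. To change the result, one would have to fall below the level needed for replication, probably requiring a severalfold drop through silencing or instability. Nothing here suggests that, and germline mCherry offers a direct check. The mex-5 promoter also supplies the maternal protein on which the rapid early divisions depend, while recoding protects both messages from the RNAi.

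Given that phosphorylation of T438 and T487 is dispensable, I expect both injected transgenic lines to show similarly low embryonic lethality, close to their uninjected siblings and probably around a few percent. Injected non-transgenic animals should produce mostly dead embryos once depletion takes hold, so I would score eggs laid from about 24 hours after injection. That contrast would show that the alanine mutant supports embryonic viability as well as the wild-type transgene does.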